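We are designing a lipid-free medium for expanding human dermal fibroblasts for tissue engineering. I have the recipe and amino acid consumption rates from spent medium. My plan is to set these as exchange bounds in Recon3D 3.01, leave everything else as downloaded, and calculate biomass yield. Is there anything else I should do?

That yield would credit your recipe with fat supplied by a default triglyceride sink. Yet closing sinks abolishes growth, because the generic acyl groups in phospholipids have no synthesis route.

Shut sinks, demands and uptake beyond your recipe and oxygen, then build that route in the cytosol. Add stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, assuming equal shares, plus Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. Before calculating yield, confirm that each donor can be made (humans cannot make linoleate), that biomass forms, and that no ATP or carbon appears without uptake.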